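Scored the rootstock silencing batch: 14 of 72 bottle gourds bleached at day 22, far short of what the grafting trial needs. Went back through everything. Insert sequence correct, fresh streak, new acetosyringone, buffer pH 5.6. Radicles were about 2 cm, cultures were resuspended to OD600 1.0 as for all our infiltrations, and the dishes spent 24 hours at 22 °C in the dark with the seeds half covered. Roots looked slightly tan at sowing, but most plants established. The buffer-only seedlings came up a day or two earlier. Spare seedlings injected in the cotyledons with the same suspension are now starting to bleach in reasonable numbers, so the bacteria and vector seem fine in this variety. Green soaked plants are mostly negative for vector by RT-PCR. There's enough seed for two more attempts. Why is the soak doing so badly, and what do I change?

Your suspension is most likely too dense, so drop it to OD600 0.4. A density of 1.0 suits leaf infiltration, but in a 24 hour soak, bottle gourd silencing peaks around 0.4 and then falls steeply, enough to explain your shortfall. The reason is uncertain, though tan roots and delayed emergence suggest stress, and damaged tissue transforms poorly. The negative RT-PCRs and successful injections place the failure at establishing infection. Poor entry is a less likely candidate, and your 2 cm radicles are fine.

The optimum may shift with variety, strain and vector, so use the first attempt to check it, with about 20 seeds per treatment split between two dishes, keeping 22 °C and shallow liquid:

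- Lower the OD to 0.4, changing nothing else. For 40 mL, that is 16 mL of OD 1.0 suspension plus 24 mL of buffer.
- Bracket it with 0.2 and 0.6.
- Repeat the current conditions as your baseline.
- If seed allows, test entry at OD 0.4 with the coats cracked or removed, either soaked or given five minutes of vacuum, about 70 kPa below atmospheric, then co-cultivated on damp paper.

More bleaching from dilution alone would confirm dose, while gains only with peeling or vacuum would implicate entry. Blot before sowing, and choose by bleached plants per seed started at three weeks, checking new leaves for vector at about two weeks.

Spend the last batch on the winner, or on cotyledon injection if nothing matches it, since that already works in your variety. You can also inject spare soaked seedlings in future as insurance, but keep them out of the scoring.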